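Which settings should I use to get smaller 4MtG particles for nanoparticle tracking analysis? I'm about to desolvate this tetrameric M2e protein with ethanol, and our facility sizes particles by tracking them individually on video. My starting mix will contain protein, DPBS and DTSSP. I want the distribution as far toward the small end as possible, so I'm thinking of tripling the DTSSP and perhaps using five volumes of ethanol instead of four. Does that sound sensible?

Ethanol-desolvated 4MtG particles get larger as you increase the DTSSP present during desolvation. That is a difference in the particles themselves, so it matters for video tracking too. Tripling the dose pushes in the wrong direction, and changing the ethanol ratio does little.

Take DTSSP out of the starting mix. Feed 4.8 mL of absolute ethanol at 1 mL/min into 1.2 mL of protein at 3.2 mg/mL, stirred at 600 rpm. Spin for 15 minutes at 15,000 × g, then sonicate the pellet into 1 mL of DPBS.

One workable way to stabilize the particles is to add 5 mM DTSSP at this point and stir for an hour at 4 °C. Follow with 15 minutes in 30 mM Tris-HCl, pH 7.4, a cold 30-minute spin at 20,000 × g, and sonication into 1 mL of DPBS.

Expect around 200 nm by dynamic light scattering, though tracking weights particles differently and may give another average. Assay how much protein you recover, then dilute the suspension into your tracker's working range and record the distribution.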